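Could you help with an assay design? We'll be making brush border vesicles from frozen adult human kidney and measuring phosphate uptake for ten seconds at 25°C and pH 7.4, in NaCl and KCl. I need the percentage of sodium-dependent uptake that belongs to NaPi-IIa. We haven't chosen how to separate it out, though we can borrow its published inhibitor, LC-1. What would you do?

People usually ask first whether uptake will still be linear, but your ten seconds suits these vesicles, even from frozen tissue. I'd think harder about measuring something by taking it away. The tool may disturb a neighbouring process too, and if both affect your readout, the intended target gets all the credit. In Arabidopsis petals, days of iodide treatment lower peroxide but also increase superoxide staining. Nobody knows why, and the resulting cell shapes can't be pinned on peroxide alone.

Your neighbours are NaPi-IIb and IIc, which carry phosphate in the same direction as NaPi-IIa. Inhibit them unknowingly and it will look too dominant.

That is what LC-1 does: it blocks all three SLC34 members, and would put your answer roughly 20–40 percentage points too high. Borrow it, but also get BAY-767, which is selective for NaPi-IIa. Titrate each from 1 nM to their solubility limit of 100 µM, checking that inhibition levels off. Run them in parallel with vehicle, keeping DMSO at 1%, and subtract each KCl value. Uptake resisting LC-1 is non-SLC34, and the difference between inhibitors is NaPi-IIb/c. The percentage removed by BAY-767 is your answer.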